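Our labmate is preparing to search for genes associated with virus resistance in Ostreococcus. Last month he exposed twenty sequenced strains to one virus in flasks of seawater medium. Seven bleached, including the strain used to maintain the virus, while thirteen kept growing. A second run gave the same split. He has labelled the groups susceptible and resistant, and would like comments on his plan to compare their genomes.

The weak point is the label on those thirteen strains. All he knows is that they did not collapse in liquid, and the same virus may clear some of them in soft agarose. Among less susceptible strains, the share of plate positives overlooked in flasks can be around half, enough to blur a genetic association. That is a rough guide from limited evidence and cannot serve as a correction factor. Neither another flask run nor his sensitive maintenance host would expose the problem.

Before comparing genomes, he should test all twenty strains in both formats at once, with one lysate, shared starter cultures, and identical light and temperature. Flasks remain necessary because an occasional pair lyses only there. Reference viruses should be rerun alongside, as old scores can be out of date.

For plates, he should set exponential-phase cells in medium containing 0.15% agarose, apply two 3 µl spots of lysate, and grade clearing after seven days as strong, small or turbid, or absent. For flasks, he should combine roughly 10^6 cells and 10^7 particles per ml, then plot chlorophyll fluorescence relative to uninfected controls for about fifteen days. The full curve will reveal late declines and recoveries.

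Every culture also needs particle counts, expressed as ln(final concentration / initial concentration), since a green flask may still produce virus. He should verify any rise by titrating on the isolation host against a cell-free control. Where plate and flask conflict, he should repeat with serial dilutions. Individual plaques at high dilution distinguish propagation from clearing caused merely by concentrated lysate. Strains unable to form lawns get a range of liquid doses and a verdict for liquid only.

Finally, he should analyse plate lysis, liquid lysis and virus production as three traits. Strains that disagree reproducibly belong in an assay-dependent group, and those negative both ways should be described as showing no detected lysis.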